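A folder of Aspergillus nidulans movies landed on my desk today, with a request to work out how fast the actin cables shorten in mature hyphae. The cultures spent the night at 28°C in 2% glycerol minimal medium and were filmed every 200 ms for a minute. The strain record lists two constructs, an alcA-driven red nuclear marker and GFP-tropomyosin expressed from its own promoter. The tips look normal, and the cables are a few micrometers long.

Does the glycerol matter here? It would if alcA were driving Lifeact, because that level of expression stabilizes cables, and I would then regrow the cells in 2% threonine with 0.01% glucose. In this strain, alcA controls only the nuclear label, and the cables are marked by tropomyosin under its native promoter. There is no Lifeact to reduce, so I can use the movies as they are. I will trace cables that remain in focus, divide the length lost in each shortening episode by its duration, and summarize the rates by hypha.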